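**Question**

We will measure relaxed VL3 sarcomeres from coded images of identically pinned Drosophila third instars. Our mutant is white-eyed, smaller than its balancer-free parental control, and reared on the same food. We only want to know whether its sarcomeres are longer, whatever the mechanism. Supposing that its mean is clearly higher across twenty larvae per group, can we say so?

**Best answer**

Observer bias is the usual objection, but coding the images deals with it. More interesting is the size difference, because a trait that contributes to a measurement can masquerade as a specific effect. Larger larvae can have longer sarcomeres, which is why genotypes are normally compared within a fibre-length window such as 400–500 µm. Labs differ on that relationship, so check it if you ever claim shortening in a small mutant.

To produce false lengthening, though, growth would have to favour the mutant. Yours is smaller, so it could only narrow the gap. Your control also lacks the sarcomere-shortening Tubby balancer.

So yes, compare the larval means as planned and report longer sarcomeres, leaving open whether the cause is direct or something like reduced contraction.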